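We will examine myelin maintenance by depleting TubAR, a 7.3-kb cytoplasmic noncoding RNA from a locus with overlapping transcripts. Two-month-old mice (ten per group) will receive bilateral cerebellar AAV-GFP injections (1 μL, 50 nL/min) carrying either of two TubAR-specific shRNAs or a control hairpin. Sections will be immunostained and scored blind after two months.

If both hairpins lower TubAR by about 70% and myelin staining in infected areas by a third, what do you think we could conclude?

Let's begin with what the stain measures, which is myelin antigen in a patch of tissue. It falls if sheaths are lost, if they contain less of that protein, or if the axons they wrap disappear. If TubAR didn't matter, we'd expect all three groups to look alike, since they share the needle injury, virus and GFP.

Could the overlapping transcripts be responsible? That would be a serious worry if we deleted the locus or blocked its transcription. Hairpins, however, act mainly on cytoplasmic RNA and leave the DNA intact. With TubAR-specific sequences, we would need both to lower the same neighbour by some other route, and by enough to cost a third of the myelin signal. That is unlikely, and qPCR of the overlapping transcripts is an easy confirmation.

Could the hairpins themselves be toxic? Strong AAV hairpin expression can harm neurons, but at matched titre our control carries that general burden too. Sequence-specific off-target effects remain possible, though two different sequences giving similar knockdown and similar myelin loss make them a poor explanation.

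Then we should ask which cells are affected first. Many AAVs favour neurons, so myelin could decline after damage to Purkinje cells or their axons. That is quite plausible, but it would still be a consequence of losing TubAR. It limits what we can say about mechanism, and staining for calbindin, axons and oligodendrocytes alongside GFP would help locate the effect.

We could reasonably conclude that TubAR is needed to maintain normal myelin staining in the adult mouse cerebellum. Myelination is largely established by two months, so a one-third deficit is best read as impaired maintenance. We wouldn't yet claim that TubAR acts directly in oligodendrocytes, and electron microscopy would tell us whether sheaths are thinner, fewer or lost with their axons.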